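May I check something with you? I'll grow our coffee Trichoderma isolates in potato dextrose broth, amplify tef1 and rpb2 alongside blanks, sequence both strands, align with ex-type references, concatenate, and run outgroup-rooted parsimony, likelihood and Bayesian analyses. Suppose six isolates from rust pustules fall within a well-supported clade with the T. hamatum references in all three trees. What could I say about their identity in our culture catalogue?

My first thought is that all three trees use the same concatenated alignment, so their agreement wouldn't reveal one gene overruling the other. Could that happen here? Depending on primers, I'd expect roughly 600 to 1,200 bases of tef1 and about 1,000 of rpb2. The tef1 introns change faster and could supply most of the informative sites, but even a 2% difference between species gives rpb2 about 20 sites, against a handful within a species and almost no errors after reading both strands. Saturation hardly matters at these short distances.

Strong conflict would tend to weaken support or pull isolates outside the reference group. To mislead me, it would have to leave all six within a well-supported clade containing the ex-type, which seems unlikely. A glance at the single-gene trees would show it without further bench work, and poorer resolution in one gene wouldn't count as contradiction.

I'd therefore catalogue the six as Trichoderma hamatum, identified by combined tef1 and rpb2 phylogeny against ex-type references. I'd include the sequence accessions and support values, and record coffee rust pustules as the isolation source.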